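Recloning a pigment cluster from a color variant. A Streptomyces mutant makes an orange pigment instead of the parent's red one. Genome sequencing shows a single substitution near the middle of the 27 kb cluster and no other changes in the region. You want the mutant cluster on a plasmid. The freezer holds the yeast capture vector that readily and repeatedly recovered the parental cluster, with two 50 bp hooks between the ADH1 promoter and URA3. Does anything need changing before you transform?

Use the vector as it is. Redesign is called for when short hooks yield no clones from genomic DNA, probably because they recombine poorly. The remedy then is to flank the entire promoter and URA3 cassette with arms of about 1 kb. Your hooks, however, already work at this locus, and the mutation leaves their targets untouched.

Check that the substitution has not created a site for the enzyme that releases the cluster, and digest the mutant DNA as before. Open the vector between the hooks, then transform spheroplasts with 0.1–0.2 µg of vector and 2–4 µg of digest. Select for the backbone's yeast marker on plates containing 1 mg/ml 5-fluoroorotic acid, which kills cells whose vector has simply reclosed. Test colonies by PCR at both ends and the middle of the cluster, confirm the plasmids by digestion, and sequence across the substitution.

If the plates stay bare, repeat with parental DNA alongside. With proven hooks, poor spheroplasts or sheared DNA are the first suspects.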